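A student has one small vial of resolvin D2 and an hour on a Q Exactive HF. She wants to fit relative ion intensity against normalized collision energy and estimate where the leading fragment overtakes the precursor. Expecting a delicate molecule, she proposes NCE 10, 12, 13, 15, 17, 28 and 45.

1. Why can the usual crowding of low settings fail?

Mediator spectra on this instrument are often unchanged below roughly 18, so five of her settings may duplicate one another.

2. What should she measure?

She should compare replicates at 10, 18 and 20, since the boundary needs confirming for each compound. She should keep one point inside any plateau, sample closely just above it, and then widen the spacing.

3. What if the fragment already dominates on the plateau?

The crossover is unresolved, because fitted curves are trustworthy only above the edge.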